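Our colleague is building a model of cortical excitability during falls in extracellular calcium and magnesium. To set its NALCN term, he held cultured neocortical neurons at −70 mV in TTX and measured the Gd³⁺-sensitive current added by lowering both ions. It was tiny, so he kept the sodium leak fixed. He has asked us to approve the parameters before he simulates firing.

Fixing the leak is premature. An outward current, also recruited by low divalents and blocked by Gd³⁺, can conceal NALCN at rest. He should measure the same difference current from −100 to −50 mV and look for reversal well below 0 mV. Provided conductance levels off at the negative end, he can divide the −100 mV current by its −100 mV driving force to obtain the model's added conductance. Simulations should also cover lower values and values about threefold higher, because this assumes ohmic behavior, and hyperpolarization can reduce NALCN conductance in cell lines.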